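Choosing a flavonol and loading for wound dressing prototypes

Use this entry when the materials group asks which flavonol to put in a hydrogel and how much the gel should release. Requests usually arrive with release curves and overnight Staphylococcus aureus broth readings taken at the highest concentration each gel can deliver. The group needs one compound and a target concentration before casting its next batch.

1. Hold off on ranking the supplied readings. Some flavonols lose their effect at just two to four times the minimum inhibitory concentration (MIC), so growth at maximum release does not put the MIC above that level.
2. Assay every candidate at twofold intervals over about 8–512 µg/mL, keeping solvent equal. Close spacing catches narrow windows, while the upper wells catch compounds that need more or kill without regrowth.
3. Subtract matching cell-free blanks and examine each well, because pigment and precipitate can mimic growth. Retain candidates that roughly halve growth at any dose.
4. Repeat those across 2–512 µg/mL, extending downward if needed. Record the lowest reproducibly growth-free concentration and any failures above it, since both constrain loading.
5. Follow reversals by hourly OD600 for 24 hours in the project's strains. Growth-curve evidence rests on one strain and labs obtain different results, so a window may shift or be absent.
6. Choose a compound whose confirmed inhibitory range the gel can maintain, then test the gel itself. Extra loading added as a safety margin could overshoot that range.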